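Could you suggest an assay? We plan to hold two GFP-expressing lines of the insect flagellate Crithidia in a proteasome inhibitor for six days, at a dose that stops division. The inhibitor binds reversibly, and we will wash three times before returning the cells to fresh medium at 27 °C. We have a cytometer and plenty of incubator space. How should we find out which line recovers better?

Most people would worry about lingering drug, and three washes should remove the free inhibitor, although even a reversible binder can be slow to leave its target.

I would think more about the gap between what is quick to measure and what you want to know. An outward sign of health can outlast a function that asks more of the cell, so counting the sign flatters the function. In ageing fly mutants that fly poorly, for instance, a membrane stain shows nerve branches as long as ever while their synapses deteriorate.

Your cytometer would report sealed membranes and retained GFP, whereas recovery takes repeated division. It could therefore overstate recovery and pick the wrong winner. In Crithidia that is only a suspicion. In its relative Leishmania, however, drug-arrested cells can keep both signs yet mostly fail to regrow, even after a reversible inhibitor, and the line that stains better can recover worse. Nobody knows why.

Make regrowth your assay. Set up, say, twelve independent cultures per line for each schedule, with untreated controls. Record absolute viable counts at washout, then inspect weekly for motile, multiplying cells. Compare the fractions regrown at three weeks, with binomial intervals, and confirm that positives survive passage. Keep the negatives beyond five weeks, and report them as showing no regrowth by that day.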